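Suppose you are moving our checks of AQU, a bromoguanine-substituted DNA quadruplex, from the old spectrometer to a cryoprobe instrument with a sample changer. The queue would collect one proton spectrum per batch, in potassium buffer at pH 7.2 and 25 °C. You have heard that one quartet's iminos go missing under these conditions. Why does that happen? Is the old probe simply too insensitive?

The loss comes from the sample, so expect it on the cryoprobe too. The cytosine-capped quartet's signal disappears between roughly pH 6.5 and 8 while the fold persists. Exchange between protonated and neutral C•C pairs on that quartet is the probable reason, although another pH-dependent motion, such as brief quartet opening, could be responsible. This procedure works in either case.

1. Record the folded batch near pH 7 at 25 °C as a baseline. Do not substitute a cold run, because the loops still move at −10 °C.
2. Acidify it in stages to pH 4, queuing a spectrum at each stage, to restore the signal. Avoid reannealing, which changes the conformer mixture.
3. Check that the aromatic peaks show the same fold in the same proportion, because a refolded sample cannot supply the neutral fold's count.
4. Match the recovered iminos to quartet assignments from H1–H8 NOEs, since acid can also expose loop or tail protons.
5. Integrate where the quartet signal is strongest, as the four recovered peaks overlap. Log AQU's Hoogsteen imino area divided by four times its one-proton area.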